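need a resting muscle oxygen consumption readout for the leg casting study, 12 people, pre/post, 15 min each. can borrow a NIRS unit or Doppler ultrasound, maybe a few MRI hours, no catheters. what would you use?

I'd use NIRS with arterial occlusions. With inflow stopped, the rate of haemoglobin and myoglobin deoxygenation reflects local oxygen consumption, and three repeats fit into 15 minutes.

Put the probe on the medial gastrocnemius, or vastus lateralis if the knee is immobilised, with 3 to 4 cm spacing and a light shield. Place a rapid cuff proximally on the thigh. Allow eight minutes lying down, including setup, then run three 30 to 45 second occlusions at 250 to 300 mmHg, about 90 seconds apart. Fit the linear part of the oxy minus deoxy signal, skipping the first few seconds, then halve the slope and average the repeats. Expect something around 0.05 mL of oxygen per minute per 100 g, but only as a rough guide, since occlusion slopes depend on the instrument as well as the muscle. Book the same unit and probe for both visits, keep the settings fixed, and compare change within each person.

Borrow the ultrasound too, to measure fat thickness under the probe at both visits, since a change can mimic altered metabolism. Record the probe position against bony landmarks, and match time of day, room temperature, meals and time since cast removal. Measure the other leg as a control if you have a second channel and cuff. Resting values can vary by 15 to 30% between days, so run a duplicate baseline to learn what change 12 people can reveal.

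Casting raises the risk of deep vein thrombosis, so agree screening with your study clinician, ideally compression ultrasound before the post-cast test, and never cuff a leg with a suspected clot.

Doppler alone gives flow without extraction, so it is the better choice only if your question is oxygen delivery. MRI flow plus venous oximetry can estimate whole-limb consumption without a cuff, and is the fallback if fat is too thick for NIRS and your centre already runs the method. Otherwise, spend those hours on muscle volume.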